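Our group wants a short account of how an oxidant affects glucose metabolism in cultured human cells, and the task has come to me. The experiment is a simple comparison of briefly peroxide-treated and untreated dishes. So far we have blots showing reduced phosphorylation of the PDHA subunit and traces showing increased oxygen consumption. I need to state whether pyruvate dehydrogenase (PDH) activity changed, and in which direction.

The detail that matters is that the treatment is an oxidant. That brings a second control on PDH into play, because three cysteines in its E2 subunit, DLAT, can be reversibly oxidized. This inhibition can dominate even as the inhibitory phosphate comes off, so activity has probably gone down. Glutamine-fueled respiration could make the oxygen traces equally deceptive.

1. Above all, I need a direct enzyme rate per amount of protein. I will use mitochondria isolated with phosphatase inhibitors and screen every solution for reducing agents, which might make inhibited PDH look normal. Dishes must share the same density and schedule because cells rapidly destroy peroxide.

2. I need evidence of oxidation from parallel dishes. The order is N-ethylmaleimide at lysis to block free thiols, DTT to reopen oxidized cysteines, and PEG-maleimide to label them, with leftover reagent removed each time. I will blot DLAT beside a sample lacking DTT and express each DTT-dependent shifted band, up to three, relative to the unshifted band in its lane. I will also look for a disulfide-linked form around 210 kDa under nonreducing conditions.

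3. I need to separate the mechanisms. Inhibition that persists under the kinase inhibitor dichloroacetate counts against phosphorylation. Trolox rescue favors oxidation, although it may also reduce phosphorylation. Peroxide resistance after replacing DLAT with a version carrying serines at positions 488, 586 and 618 would be most convincing. Single changes give incomplete protection, and the triple raises basal activity, so I will compare each line with itself untreated.

4. I need flux in living cells. After five to ten minutes on carbon-13 glucose, I will take the ratio of labeled citrate to labeled pyruvate. Oxygen measurements will be paired with and without glutaminase inhibition.

Published experience is mixed, and the support covers few cell lines, so I must test this in ours. For now, my account will say that phosphorylation fell and that activity, still unmeasured, may also have fallen through DLAT oxidation.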